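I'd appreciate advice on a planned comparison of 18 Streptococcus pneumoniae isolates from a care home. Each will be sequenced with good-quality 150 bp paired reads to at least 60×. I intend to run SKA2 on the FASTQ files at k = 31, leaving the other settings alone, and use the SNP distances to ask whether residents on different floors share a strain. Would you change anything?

SKA2 keeps a split k-mer from reads only if it occurs often enough, five times by default, and k-mers have lower coverage than individual bases do. That matters near 20×, where the filter throws out most true SNPs and makes isolates look too alike. At about 30× or less, you would use `ska cov` to choose a lower cutoff to try.

Your isolates will all have at least 60×. At that depth, the ceiling on mean k-mer coverage is 60 × (150−31+1)/150 = 48, leaving ample room for quality filtering. Real split k-mers will clear the threshold comfortably while sequencing errors are removed, just as intended. Expect to recover the great majority of SNPs between close relatives.

Your plan can stand. List each sample name and its two FASTQ files in a tab-separated file, and run `ska build -f samples.tsv -k 31 -o carehome` with the default minimum count. Then run `ska distance carehome.skf` and compare the distances within and between floors.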